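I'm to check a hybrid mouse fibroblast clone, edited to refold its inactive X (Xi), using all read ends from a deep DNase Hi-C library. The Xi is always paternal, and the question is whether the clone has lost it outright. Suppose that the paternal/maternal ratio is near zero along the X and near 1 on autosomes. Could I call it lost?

I'd be reading quantity from a count that structure may also raise, and such counts flatter whichever sample has the right structure. It's like scoring returns to an old favourite as exploration, which makes creatures of habit look adventurous. Here, intrachromosomal pairs can inflate the Xi by roughly a tenth or a fifth, probably through folding. To detect a modest gain, I'd need interchromosomal pairs alone.

But that inflation only misleads when the competing answers lie close together. Mine are about 1 and about 0, and overcounting a retained chromosome can't make it vanish. I'll use all the pairs, and report a near-zero ratio as loss of the Xi.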